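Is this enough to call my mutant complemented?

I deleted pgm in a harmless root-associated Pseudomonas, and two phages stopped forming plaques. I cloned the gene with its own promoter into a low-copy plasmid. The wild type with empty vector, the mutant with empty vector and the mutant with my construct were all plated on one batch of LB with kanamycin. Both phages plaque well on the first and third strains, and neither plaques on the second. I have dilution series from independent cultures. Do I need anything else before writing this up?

Yes, this is enough, and you can analyze it in the standard way.

The time to worry with a pgm mutant is when the gene is switched on by a sugar such as arabinose. The induced plate then differs in both expression and sugar supply, and the sugar alone can sometimes restore infection. That can happen even when no bypass is apparent and bulk polysaccharide has not recovered. In that design, you must test the empty-vector mutant with the same inducer before crediting the gene.

Your gene runs from its own promoter, and every strain sat on the same agar. There is no inducer to supply a second explanation. Whatever nutrients LB contains were equally available to the empty-vector mutant, which stayed resistant. You do not need extra plates with and without a sugar.

To finish the analysis:

1. For each phage and strain, choose a dilution with separate, countable plaques. Calculate the titer as plaques divided by the product of the volume plated in milliliters and the dilution, written as a fraction.
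2. Divide each titer by that of the same lysate on the wild type with empty vector. This is the efficiency of plating.
3. For the resistant mutant, calculate the titer that one plaque at the lowest dilution would have represented. Report its efficiency as below the corresponding limit.
4. Do this for each independent culture and show the spread, keeping the two phages separate.
5. Compare the construct with the empty vector in the mutant. An efficiency near one indicates full complementation. A value well above the mutant's limit but clearly below one indicates partial complementation.

You can then write that deleting pgm conferred resistance to both phages on LB, and that supplying pgm from its native promoter restored susceptibility. Name the medium as you normally would, and submit it.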